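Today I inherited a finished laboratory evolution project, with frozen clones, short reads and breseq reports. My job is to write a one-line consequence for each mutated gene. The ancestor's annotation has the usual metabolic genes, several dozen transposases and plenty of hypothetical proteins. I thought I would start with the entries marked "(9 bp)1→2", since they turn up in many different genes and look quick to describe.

I nearly wrote "in-frame, probably mild", but those transposases and the repeated length give me pause. An insertion sequence can duplicate its landing site, and breseq may report that repeat without mentioning the element. Each gene could contain an extra kilobase. I will write "probably interrupted by an IS" and inspect the clipped reads and mates. If the flanks lead into opposite element ends, that description stands. If reads span two adjacent copies and both unique flanks, I will change it to a tandem duplication. Important or unclear sites get flanking PCR beside the ancestor.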